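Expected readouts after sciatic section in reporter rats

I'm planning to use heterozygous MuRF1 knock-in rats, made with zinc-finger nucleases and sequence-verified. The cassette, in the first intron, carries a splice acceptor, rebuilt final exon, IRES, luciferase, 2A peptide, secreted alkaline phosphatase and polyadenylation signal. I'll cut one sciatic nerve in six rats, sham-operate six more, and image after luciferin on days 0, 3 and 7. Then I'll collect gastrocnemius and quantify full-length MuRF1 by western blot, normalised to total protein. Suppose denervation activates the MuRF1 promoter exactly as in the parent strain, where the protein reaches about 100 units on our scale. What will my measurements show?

The prediction depends on what the targeted allele can make. Transcription starts at the normal promoter, but exon 1 splices onto the cassette's acceptor and the transcript ends at the inserted polyadenylation signal. The message contains exon 1, the rebuilt final exon and the reporters. MuRF1 has several intervening coding exons, and these are left out. Rebuilding the final exon would preserve the protein in a two-exon gene, but here it cannot. The IRES still allows luciferase and alkaline phosphatase to be translated, so the allele reports promoter activity while making no full-length MuRF1.

If two alleles yield 100 units, the remaining intact allele yields roughly 50. Splicing around the cassette could restore some, but even 10 to 20% leakage would add only 5 to 10 units. Reaching 100 would require nearly complete bypass of the cassette or a doubling of protein yield from the intact allele. Promoter compensation is excluded by the premise, and although reduced self-ubiquitination might stabilise the protein somewhat, there is little reason to expect a doubling.

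The reduced dose might also alter atrophy. However, even complete MuRF1 loss spares muscle only partly, and mainly at later times, so one working copy should allow substantial wasting during the first week. Luciferase turns over within hours, fast enough to follow induction over days.

Imaging should therefore show a low baseline on day 0 and a clear rise over the denervated lower leg by day 3, probably remaining elevated on day 7, with shams near baseline. The western blot should show roughly 50 units of full-length MuRF1 in denervated gastrocnemius, about half the parental value at the same time point. Sham levels should also be roughly halved, so fold induction will look normal. Denervated wild-type littermates on the same blot would confirm the deficit. Preserving normal protein levels would require a cassette supplying all the remaining coding exons, or a reporter inserted just after the native stop codon.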